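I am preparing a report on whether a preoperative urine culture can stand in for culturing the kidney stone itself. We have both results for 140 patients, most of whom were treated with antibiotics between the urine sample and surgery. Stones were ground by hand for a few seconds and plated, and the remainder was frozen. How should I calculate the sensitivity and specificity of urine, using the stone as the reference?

Most people would go straight to a two-by-two table, but that treats every negative stone as truly negative. Colonized stones may yield only a few colonies, and brief grinding can leave perhaps a quarter of them undetected. A correct urine result then looks like a false positive, while colonized stones with negative urine can vanish from your count of misses.

Repair the reference first. Weigh a saved fragment from every patient and bead beat it once in a reinforced tube with metal beads and 1 mL of sterile buffer, for 15 seconds at about 8,000 rpm. The improved release appears to outweigh any killing. Plate 10 µL on both blood and MacConkey agar, incubate at 37°C in 5% carbon dioxide for 48–72 hours, and identify everything, since one colony already means 100 CFU/mL. Run blanks to expose contamination.

Then calculate sensitivity as the fraction of positive stones with positive urine, and specificity as the fraction of negative stones with negative urine. Report species matches too. Evidence on the gain is limited, so measure yours by grinding equal-mass frozen fragments alongside.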